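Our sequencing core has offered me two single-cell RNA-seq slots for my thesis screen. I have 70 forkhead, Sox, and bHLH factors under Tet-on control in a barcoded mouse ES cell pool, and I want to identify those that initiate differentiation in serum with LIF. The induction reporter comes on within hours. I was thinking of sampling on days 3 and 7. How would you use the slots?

Use the first slot at about 24 hours and the second near 72 hours, treating the first as your main screen. LIF does not prevent a strong factor from remodeling expression within 12–24 hours. Afterward, the responding cells multiply more slowly and die more readily than the stem cells around them. A line that falls one doubling behind each day, and would otherwise contribute 160 cells, would give roughly 80 on day 1, 20 on day 3, and one on day 7. Your original schedule would be least sensitive to some of your strongest factors.

Compare each factor with controls from the same harvest, and show its cell count beside its score. Let the later sample add slow responders, but never use it to cancel an early hit. Follow up shrinking lines in separate wells.

Support for these exact times is limited, so check them in your cells first. Induce a few known strong and weak factors individually, track markers, numbers, and death at 12, 24, 48, and 72 hours, and adopt the earliest clear response.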